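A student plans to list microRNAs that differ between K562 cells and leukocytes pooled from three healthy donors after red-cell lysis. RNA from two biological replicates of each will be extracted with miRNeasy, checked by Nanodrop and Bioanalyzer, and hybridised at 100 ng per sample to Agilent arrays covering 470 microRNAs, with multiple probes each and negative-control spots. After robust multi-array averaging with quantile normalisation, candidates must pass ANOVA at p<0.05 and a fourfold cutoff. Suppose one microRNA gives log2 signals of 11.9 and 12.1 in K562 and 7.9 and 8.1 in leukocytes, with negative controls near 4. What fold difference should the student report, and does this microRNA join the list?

I'll start with the arithmetic. The mean log2 signals are 12.0 in K562 and 8.0 in leukocytes, a difference of 4, or 16-fold. Each group has a standard deviation of about 0.14, so the standard error of the difference is also about 0.14. That gives an F of about 800 on one and two degrees of freedom, and p of about 0.001.

Could technical variation in the array have produced this? Labelling and hybridisation do vary, but the replicates went through those steps separately and differ by only 0.2 log2 units. An error would have to be ten times that size, and follow sample type, just to pull the difference down to the fourfold cutoff. Probe affinity largely cancels because the same sequence is compared on the same probes. Background matters little too, since the weaker signal is about 256 on a linear scale against 16 for the negative controls. Subtracting it would only move the ratio to about 17.

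I also wonder about quantile normalisation, which forces the arrays to share one intensity distribution. A leukaemia line and mature leukocytes may differ in total microRNA content, and normalising would hide that and shift individual ratios. This could matter for a borderline candidate, but here it would take more than a fourfold distortion in the right direction to change the decision. With equal RNA input, quality checks and both signals well above background, I think that is unlikely.

So I would report this microRNA as about 16-fold higher in K562 than in the pooled leukocytes (log2 difference 4.0, p about 0.001), as a normalised array estimate. It passes both criteria and joins the list.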